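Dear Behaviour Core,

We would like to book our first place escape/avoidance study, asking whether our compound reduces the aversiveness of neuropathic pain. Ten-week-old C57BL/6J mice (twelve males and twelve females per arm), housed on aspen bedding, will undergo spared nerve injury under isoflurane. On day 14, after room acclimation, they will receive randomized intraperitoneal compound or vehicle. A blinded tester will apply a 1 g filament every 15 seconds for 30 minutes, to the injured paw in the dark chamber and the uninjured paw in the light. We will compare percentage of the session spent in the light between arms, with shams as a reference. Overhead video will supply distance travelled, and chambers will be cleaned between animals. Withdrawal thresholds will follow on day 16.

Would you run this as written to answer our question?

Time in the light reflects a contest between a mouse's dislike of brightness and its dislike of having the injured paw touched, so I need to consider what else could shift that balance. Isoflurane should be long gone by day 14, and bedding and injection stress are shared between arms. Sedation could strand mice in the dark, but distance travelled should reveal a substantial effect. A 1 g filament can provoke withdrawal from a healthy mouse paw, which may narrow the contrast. The injured paw should still be much more sensitive, but is that contrast enough to teach both sexes to leave the dark? Only experimental results can answer this. With 1 g every 15 seconds after nerve injury, C57BL/6J males shift towards the light, whereas females may not, even though their total light time looks similar. Females with inflammatory pain can learn when stronger, more frequent stimulation is combined with prior training in each chamber, but that is unvalidated after nerve injury. The evidence is sparse and the cause unknown.

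Your protocol matches the conditions where females can fail, so pooling risks hiding a real benefit. I would run it with one prespecified check. Calculate each mouse's change in light occupancy from the first to the last five minutes, and examine the vehicle mean and confidence interval separately by sex. Where vehicle mice clearly rise, compare that change between arms. Where they do not, report the drug effect as inconclusive.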